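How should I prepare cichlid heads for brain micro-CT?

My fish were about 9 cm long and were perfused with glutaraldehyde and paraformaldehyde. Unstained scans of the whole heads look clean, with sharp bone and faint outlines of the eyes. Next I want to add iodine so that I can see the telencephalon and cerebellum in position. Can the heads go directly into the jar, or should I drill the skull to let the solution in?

Those eyes still contain their lenses. Once loaded with iodine, lenses harden the beam and cast streaks that can darken adjacent brain, and a clean unstained scan gives no warning of this. Before staining, nick each eye where cornea meets sclera, cut the ligament and muscle holding the lens, and lift it out without tugging. Leave the eye cups so that the optic nerves and brain stay undisturbed. Skip the drilling, since stain gets in within days. Try four days in 50 mL of 1% iodine and 2% potassium iodide (w/v), renewed daily.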